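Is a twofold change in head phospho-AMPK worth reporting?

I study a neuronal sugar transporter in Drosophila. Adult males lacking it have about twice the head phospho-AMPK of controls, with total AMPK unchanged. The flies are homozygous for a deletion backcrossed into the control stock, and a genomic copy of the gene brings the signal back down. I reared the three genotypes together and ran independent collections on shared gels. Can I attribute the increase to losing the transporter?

Yes, your design supports that reading. A rise of this size would be ambiguous if you had removed the transporter by Gal4-driven RNAi in neurons. Hairpin expression can itself push head phospho-AMPK up about two- to threefold, so such experiments need a driven non-targeting hairpin as their reference. Your flies carry a deletion and express no hairpin, which means that control would add nothing.

Go ahead with the ordinary analysis. Calculate phospho-AMPK over total AMPK for each sample, making sure the bands are within the linear range. Treat each independent collection as a biological replicate and account for gel-to-gel differences. Compare the deletion with its background control, then the rescued flies with the deletion, and report both fold changes with confidence intervals.

Backcrossing reduces the chance that a background difference is responsible, and the genomic rescue ties the change to your gene. If the intervals support both differences, you can state that loss of the transporter increases AMPK phosphorylation in heads.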